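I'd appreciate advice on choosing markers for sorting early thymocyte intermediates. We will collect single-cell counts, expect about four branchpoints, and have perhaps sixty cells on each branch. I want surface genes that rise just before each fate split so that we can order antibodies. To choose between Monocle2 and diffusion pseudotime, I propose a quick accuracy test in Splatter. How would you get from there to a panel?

Broaden the software test first, because a marker that rises "just before" a split depends on correct cell order and branch labels.

Splatter at largely default count settings tends to give embeddings in which branch tips approach earlier segments. Monocle2's ordering declines as such shortcuts grow in number, while diffusion methods stay sound. Sparse PROSSTT trees can reverse that result at higher complexity, and your sampling is thin. Limited divergence in Splatter is a likely but unconfirmed explanation, with noise or embedding as alternatives. The effect is not established for real thymus.

Simulate one to four bifurcations in both programs, with sixty cells per branch. Score ordering and branch labels separately at each level, paying most attention to four. Expect diffusion maps to assign branches best in both. For ordering, use the method that leads in both, then fit gene expression against its pseudotime and shortlist surface genes rising ahead of each split. If the simulators disagree, run both methods on your cells and buy antibodies first for the markers whose timing agrees.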